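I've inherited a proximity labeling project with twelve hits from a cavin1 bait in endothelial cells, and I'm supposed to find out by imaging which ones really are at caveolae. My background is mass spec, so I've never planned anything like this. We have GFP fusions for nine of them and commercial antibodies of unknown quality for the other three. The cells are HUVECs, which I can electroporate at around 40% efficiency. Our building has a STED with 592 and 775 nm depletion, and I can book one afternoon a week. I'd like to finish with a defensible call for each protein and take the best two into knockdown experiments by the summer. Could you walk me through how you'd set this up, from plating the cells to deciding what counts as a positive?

I'd screen all twelve against endogenous caveolin1, then repeat the best four or five. Use your first two afternoons to establish controls, with cavin1 as the positive, and clathrin-associated dynamin2 and membrane-anchored GFP as negatives.

Electroporate early-passage HUVECs with a low DNA dose, plate on fibronectin-coated #1.5H coverslips, and fix near confluence 24 to 48 hours later in 4% paraformaldehyde for 15 minutes. Your 40% efficiency is plenty. Permeabilize in 0.1% Triton for 5 minutes, block in 3% BSA, and stain with a STAR 635P GFP nanobody and rabbit anti-caveolin1 with an Alexa Fluor 594 secondary, starting around 1:200. Mount in ProLong Diamond. Trust the three commercial antibodies only if siRNA removes their signal, and otherwise make fusions.

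Deplete both colors at 775 nm, which keeps them aligned. Image the thin periphery of ten dim cells per protein with 20 nm pixels, expecting about three proteins per afternoon.

Clathrin structures often adjoin caveolae, so their proteins can also beat chance. In the repeats, add mouse anti-clathrin with Alexa Fluor 488, depleted last at 592 nm, checking that GFP contributes little to that channel.

Count caveolin1 spots with a candidate spot within 80 nm, then repeat with one channel shifted 500 nm to estimate chance. Set your rule beforehand, for example twice chance and above the negatives in three independent preparations, including at caveolae over 100 to 150 nm from clathrin edges (vary this unvalidated cutoff). Call the rest not detectably enriched, since proximity labeling also catches transient visitors, or inconclusive if labeling was poor or overlap occurs only beside clathrin.

Allow about twelve weeks, and choose the two most reproducible, ideally confirmed on endogenous protein.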